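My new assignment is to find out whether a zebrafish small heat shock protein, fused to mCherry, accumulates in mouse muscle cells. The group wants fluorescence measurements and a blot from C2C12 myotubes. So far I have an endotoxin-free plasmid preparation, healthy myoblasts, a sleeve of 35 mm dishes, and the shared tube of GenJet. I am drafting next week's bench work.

Ordinarily I would follow the product sheet and transfect trypsinized cells before replating, but that treatment hampers myotube formation. I could end up blaming the fish protein for a weak signal caused by my handling.

Keeping the monolayer intact is my priority. I will plate 300,000 cells and give them roughly 36 hours to become 95% confluent. Complexes of 2 µg DNA and 8 µL GenJet need 15 minutes at room temperature in 200 µL serum-free DMEM. I will drain the dish, cover it with 200 µL fresh serum-free DMEM, and add them dropwise. Following 20 minutes at 37°C, I will top up with 2 mL warm growth medium. Just 3.5 hours later, I will rinse and move to differentiation medium with 2% horse serum and 1 µM insulin, replacing it every day.

These conditions rest on limited experience with a myosin fragment. For this protein, I will image and blot on days 3, 5 and 7, confirming fusion in brightfield before interpreting any faint band.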